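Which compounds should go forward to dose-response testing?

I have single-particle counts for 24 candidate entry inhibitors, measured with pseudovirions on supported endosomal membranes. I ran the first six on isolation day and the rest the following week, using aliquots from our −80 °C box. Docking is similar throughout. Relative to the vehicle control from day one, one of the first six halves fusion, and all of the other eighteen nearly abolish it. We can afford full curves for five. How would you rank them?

Best answer: Don't rank those eighteen yet. Frozen endosomes can yield malformed membranes that bind particles normally but cannot support fusion, making any compound look potent. Run vehicle alone on a thawed aliquot and inspect the membrane's smoothness. If fusion fails there too, those results say nothing about your compounds.

Retest with a new isolation stored at 4 °C and finish within two weeks. Expect roughly a quarter less fusion by then, although that estimate is thinly supported. Rank by 1 − (treated efficiency / same-day vehicle efficiency), where efficiency is fused divided by docked.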